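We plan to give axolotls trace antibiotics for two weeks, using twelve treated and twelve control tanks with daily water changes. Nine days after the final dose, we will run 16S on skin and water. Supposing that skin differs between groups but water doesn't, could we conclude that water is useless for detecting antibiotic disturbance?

Pseudoreplication is the usual objection, but you have twelve tanks per group. The real difficulty is that your only observation follows a long stretch of replacement, which can wipe out a response that was once obvious. In MRI tracing, manganese injected into mouse cortex can brighten distant targets within hours and fade by morning, probably because clearance outruns the dwindling supply.

Your supply ends with the final dose, and nine water changes provide the clearance. You might discard a monitor that works during exposure.

In carp tanks, water can become control-like within a week while skin stays altered, probably owing to exchange. I only suspect this for axolotls, so add water samples on the last dosing day, allowing the full fortnight that low doses can need. Label each date by its divergence from same-day controls, independently of skin. If fading is responsible, the earlier samples should separate and the later ones overlap.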